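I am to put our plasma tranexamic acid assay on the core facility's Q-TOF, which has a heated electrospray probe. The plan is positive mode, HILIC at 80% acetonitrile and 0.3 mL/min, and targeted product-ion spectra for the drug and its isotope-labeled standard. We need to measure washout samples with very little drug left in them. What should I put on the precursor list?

I shouldn't just enter [M+H]⁺. On an unheated source with this much acetonitrile, the drug appears mainly as [M+ACN+H]⁺, increasingly so as flow rises, and isolating m/z 158 misses most of it. That isn't established for a heated probe or this instrument, so I need to look.

I'll send a standard through the column at working settings, collect full scans, and check for a co-eluting ion 41 units higher, at m/z 199. I'll log both absolute intensities while tuning.

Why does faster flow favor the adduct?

The cause hasn't been settled. There might be less time to strip acetonitrile away, or more acetonitrile might be supplied to form the adduct. My choice doesn't depend on either explanation.

The adduct can serve for plasma quantification with a labeled standard, which I have, so I would take ratios to that standard's adduct. If 199 is small or missing, I'll list 158. If it is large, I'll run washout-level plasma spikes with both precursors in one batch and keep the one that does better on signal-to-noise, accuracy and precision.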